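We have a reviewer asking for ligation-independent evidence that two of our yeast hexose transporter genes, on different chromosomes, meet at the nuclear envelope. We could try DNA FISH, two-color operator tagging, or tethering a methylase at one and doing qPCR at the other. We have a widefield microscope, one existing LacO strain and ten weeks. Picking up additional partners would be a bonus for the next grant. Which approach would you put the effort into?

I would put the effort into two-color operator tagging with a nuclear envelope marker. It shows both that the genes meet and where they meet, and widefield is adequate. Methylase qPCR cannot place a contact at the envelope, while FISH can distort nuclei and HXT probes risk cross-hybridizing.

Assuming your LacO array marks one of the two genes, I would schedule it this way:

- In weeks 1 to 4, integrate a TetO array within a few kilobases of the second gene, targeting unique sequence outside the promoter. Use LacI-GFP, TetR-mCherry and a third color for the envelope, or dim GFP-Nup49 if you only have two channels. Build a control pair in parallel, ideally using an unrelated peripheral locus at a similar distance from its centromere and telomere.
- In weeks 5 and 6, check array sizes and gene expression, and measure chromatic offset with multicolor beads.
- In weeks 7 and 8, image three independent cultures under inducing and repressing conditions, scoring 100 to 200 cells each. Use a 100x high-aperture objective and 200 to 300 nm z-steps.
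- Keep the last two weeks for analysis and repeats.

Report full 3D distance distributions, plus the fraction of cells with spots both close together and peripheral, using cutoffs chosen beforehand. The peripheral control matters most, because confinement to the envelope can itself increase chance overlap. Keep the sugar concentration in the agarose pad the same as in the culture, since HXT expression responds within minutes.

Request the plasmids now. If the TetO strain is not working by week 4, try a second LacO array of a different size and measure distances between the two green spots, accepting that very close pairs merge. FISH with unique flanking probes is a better fallback if a neighboring lab runs it routinely.

Save the methylase for the grant, with sequencing as the readout, since qPCR only tests partners you already suspect. If your LacO array lies within about 3 kb of a nuclear pore attachment site (an Mlp1 binding peak), budget for another strain with it roughly 7 to 9 kb from the nearest site, since a closely tethered array probably moves less and can miss partners.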